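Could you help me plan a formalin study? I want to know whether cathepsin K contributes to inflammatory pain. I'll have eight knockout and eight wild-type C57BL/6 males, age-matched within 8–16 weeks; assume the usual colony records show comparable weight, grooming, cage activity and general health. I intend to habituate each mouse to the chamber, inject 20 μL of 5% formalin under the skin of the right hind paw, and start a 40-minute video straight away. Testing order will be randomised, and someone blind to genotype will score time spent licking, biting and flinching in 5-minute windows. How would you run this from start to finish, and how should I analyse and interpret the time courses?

Formalin produces two phases of behaviour. The first, at roughly 0–5 minutes, reflects direct nociceptor activation. After a lull, the second, at roughly 15–40 minutes, reflects continuing afferent input, inflammation and spinal sensitisation.

Because the readout is movement, a sluggish knockout could look less sensitive. However, that would require a substantial motor deficit, and your mice have comparable activity, grooming and health, so reduced responses can reasonably be read as reduced pain behaviour.

Habituate each mouse for about 30 minutes in a clear chamber with a mirror behind it, keeping room temperature and time of day consistent. Have one person inject the 20 μL at the same site with a 30-gauge needle, following your randomised order. Record immediately, euthanise at the end as your approved protocol specifies, and clean the chamber. Score the coded videos in eight 5-minute windows.

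Plot the mean and confidence interval for each genotype. Use a repeated-measures ANOVA or mixed model with genotype, time and their interaction, treating the mouse as the unit. Also compare prespecified totals for each phase, correcting for the two comparisons.

A smaller second phase with a preserved first phase supports a role for cathepsin K in inflammatory pain or the accompanying sensitisation. A reduction in both suggests a broader role in nociception. Overlapping curves argue against a large contribution, although eight per group could miss a modest one.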